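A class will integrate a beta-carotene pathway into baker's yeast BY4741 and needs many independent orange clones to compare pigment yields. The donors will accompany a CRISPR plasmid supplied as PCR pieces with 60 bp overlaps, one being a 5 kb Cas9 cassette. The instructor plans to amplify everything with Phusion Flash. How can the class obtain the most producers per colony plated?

**Why would many colonies lack the pathway?**
Plasmids missing parts still support growth if they contain the marker and origin. This outweighs PCR mutation, and Phusion Flash-made Cas9 assembles poorly.

**What should students test beforehand?**
They should re-amplify each purified, diluted plasmid piece with 20-nucleotide primers matching its exact termini, since tailed primers cannot reveal absent overlaps. An assembled plasmid must give product, and a blank must not.

**What if a piece fails?**
They should remake the plasmid pieces with PrimeSTAR GXL, which increases integration by around half despite lower fidelity, then retest and transform.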